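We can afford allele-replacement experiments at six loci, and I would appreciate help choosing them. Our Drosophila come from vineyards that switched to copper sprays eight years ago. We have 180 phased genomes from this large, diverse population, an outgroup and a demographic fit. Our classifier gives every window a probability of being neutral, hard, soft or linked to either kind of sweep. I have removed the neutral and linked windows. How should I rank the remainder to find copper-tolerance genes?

Eight years is short enough that many alleles favored by copper may not have fixed. If your classifier learned from completed sweeps, your best candidates could be among the linked windows you removed. A hard sweep in progress leaves one frequent haplotype amid diverse ones, which probably explains why it passes for the edge of a completed sweep. It is rarely called soft, so reranking the remainder will not bring it back.

Before ordering any constructs, redo the scan as follows.

1. Above all, give the model four more categories: partial hard, partial soft, linked to partial hard, and linked to partial soft. Generate around 2,000 examples of each of the nine from your demographic fit.
2. Split the examples into 11 subwindows. Direct targets belong in the central one, and linked examples have their target in a randomly chosen flank.
3. Stop partial sweeps at frequencies spread uniformly between 0.20 and 0.99. Allow starting frequencies as high as 0.20 for soft sweeps.
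4. Impose your real missing-site patterns and the mispolarization rate estimated with your outgroup.
5. Add summaries of iHS and SAFE to the diversity, frequency-spectrum and linkage features.
6. Normalize every feature across subwindows, place related features in neighboring rows, and fit a convolutional network.

Not every group sees the same behavior, so test yours. Make held-out confusion matrices for the old and new networks without merging types or positions. Look for most centered partial hard sweeps moving from linked to their proper category while the original five hold steady. Partial soft sweeps will still often escape. If you care especially about alleles near a certain frequency, simulate that frequency separately.

Now rank windows by their summed probability across the four direct-selection categories. Inspect the windows on either side before choosing a variant, since calls can land next door. Check the leading partial calls for balancing selection and introgression, and then pick your six.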